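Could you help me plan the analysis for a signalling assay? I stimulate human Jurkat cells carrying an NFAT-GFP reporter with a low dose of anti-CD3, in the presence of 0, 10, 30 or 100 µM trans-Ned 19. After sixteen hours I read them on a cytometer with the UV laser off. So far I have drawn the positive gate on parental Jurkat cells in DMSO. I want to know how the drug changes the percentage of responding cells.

Give the parental cells every trans-Ned 19 concentration, and set a separate gate for each dose. Match their stimulation, exposure, washing and acquisition to the reporter cells. Put each cutoff at the parental 99.5th percentile, and apply it only to reporters given that concentration.

Trans-Ned 19 can add GFP-channel signal even without UV excitation, pushing nonresponders over your DMSO gate. That could mimic a reproducible, dose-dependent increase or hide inhibition. The evidence comes from one laboratory, so overlay your parental histograms to see the shift on your instrument.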